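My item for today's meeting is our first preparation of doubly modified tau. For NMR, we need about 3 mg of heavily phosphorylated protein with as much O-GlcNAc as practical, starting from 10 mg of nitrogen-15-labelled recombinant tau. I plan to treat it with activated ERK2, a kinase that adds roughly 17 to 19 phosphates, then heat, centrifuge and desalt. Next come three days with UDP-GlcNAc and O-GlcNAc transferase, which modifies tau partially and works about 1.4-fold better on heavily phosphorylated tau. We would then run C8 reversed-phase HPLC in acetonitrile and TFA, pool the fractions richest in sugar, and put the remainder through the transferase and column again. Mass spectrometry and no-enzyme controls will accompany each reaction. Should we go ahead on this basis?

I start with 10 mg of essentially one molecular species. After ERK2, I have a large family, since 17 to 19 phosphates is an overall count spread over partly occupied sites. Could heating lose it? Tau is disordered and stays soluble while the kinase precipitates, so probably little goes. Desalting removes the nucleotides, which disposes of my worry about carryover.

Next the transferase meets that family. Phosphates might occupy its sites, but the stated 1.4-fold improvement argues against net inhibition. Still, the reaction is partial, so each phosphoform now comes with zero, one or a few sugars, and I depend on the column for enrichment.

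What does C8 actually have to distinguish? One GlcNAc on a protein this long should move retention only slightly earlier. With otherwise uniform tau, that could give a leading shoulder worth cutting. With my material, phosphate number and position also shift retention, plausibly by as much or more. Sugar-bearing molecules of one phosphoform would then overlap with sugar-free molecules of another. TFA reduces the phosphate charge, but I doubt it makes those differences vanish. My early fractions might simply be richer in phosphate, and recycling would meet the same overlap while losing more protein. Mass spectrometry would reveal this only after I had committed the batch.

If I add sugar first, I give up the 1.4-fold advantage, but the column sees sugar as the main variable, and recycling can recover some of the lost conversion. O-GlcNAc should survive the later kinase reaction and brief heating. It could hinder phosphorylation at nearby sites, though a few sugars are unlikely to prevent heavy phosphorylation overall, and the planned mass spectra will show that.

I am fairly confident that the separation is worth more than the rate advantage, although the overlap is a prediction. At the meeting I will propose reversing the order: glycosylate the unphosphorylated tau, enrich on C8, recycle the remainder, then lyophilize and rebuffer the sugar-rich pool, treat it with ERK2, heat, centrifuge and desalt.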